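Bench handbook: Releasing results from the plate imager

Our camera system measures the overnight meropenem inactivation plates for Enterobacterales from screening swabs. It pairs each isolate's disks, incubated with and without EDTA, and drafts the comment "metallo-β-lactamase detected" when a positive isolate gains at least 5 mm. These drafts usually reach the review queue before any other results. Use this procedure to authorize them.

1. Change the comment to "unconfirmed" and maintain precautions. Heavy suspensions let weak serine enzymes consume meropenem, and EDTA possibly suppresses the cells, so accurate measurements can still mislead.
2. Order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, because resistance plus a metallo-β-lactamase gene justifies release.
3. Otherwise, rerun with imipenem and imipenem-relebactam disks. Recovery with relebactam favors a serine enzyme. Compare with serine and metallo-enzyme controls, since cutoffs are unvalidated, and sequence unclear isolates.
4. Finish step 3 before clearing anyone, because genuine producers can look susceptible and escape PCR.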